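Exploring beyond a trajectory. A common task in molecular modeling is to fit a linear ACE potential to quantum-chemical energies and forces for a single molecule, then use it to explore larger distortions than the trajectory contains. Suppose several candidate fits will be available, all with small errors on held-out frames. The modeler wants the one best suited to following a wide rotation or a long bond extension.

Held-out frames measure interpolation, and they slightly favor force-only fits and fits referenced to the mean training energy. Both extrapolate worse than fits referenced to isolated atoms. Mean-referenced ACE even predicts a spurious energy drop along azobenzene's central torsion, so intact bonds are no protection.

The decisive step is to fix the one-body terms. Calculate the energy E0(Z) of each isolated element with the settings used for the training set. For a molecule with N_Z atoms of each element, fit E_total − Σ_Z N_Z E0(Z) together with the forces, and leave these targets uncentered. Then raise the regularization slightly above the value that minimizes force error.

The improvement is qualitative, and its mechanism is unproven. It is established for single-molecule fits of the azobenzene torsion and the ethanol O–H stretch. For similar systems, begin with this recipe and compare about ten reference calculations along the intended coordinate, extending past the data. Where they disagree, add training points and examine a new scan. For extrapolation, choose the isolated-atom fit and pay the small price in test error.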